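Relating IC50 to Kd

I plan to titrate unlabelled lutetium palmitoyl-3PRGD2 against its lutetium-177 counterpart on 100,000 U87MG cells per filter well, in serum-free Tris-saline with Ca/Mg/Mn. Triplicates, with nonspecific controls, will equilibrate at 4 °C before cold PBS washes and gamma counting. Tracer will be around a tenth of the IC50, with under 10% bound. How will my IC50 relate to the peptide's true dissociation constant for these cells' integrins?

Because your tracer and competitor are chemically the same, this is homologous competition, and at equilibrium IC50 = Kd + tracer concentration. That requires the free concentration to be close to what you added, and binding to have finished.

Depletion looks small. At roughly 100,000 integrins per cell, a well holds about 17 fmol, or 0.08 nM in 200 µL, against an illustrative Kd of 10 nM. Your limit of 10% bound also covers the cold peptide, since both forms distribute identically. Just confirm that the count includes peptide on the filter, and that the palmitoyl tail isn't causing losses in your dilution tubes. Counting a tracer-spiked dilution series would reveal those.

Albumin could capture that tail, and at the roughly 600 µM present in plasma it could raise the apparent IC50 many-fold. However, it would do so by lowering free peptide, leaving the affinity of that free peptide unchanged. Omitting it is right for your question.

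Binding can be slow at 4 °C, particularly with manganese. With a rough on-rate of 100,000 per molar per second and a 10 nM Kd, the half-time is about 12 minutes, so an hour would suffice, whereas a tenfold slower rate would need about ten hours. Comparing two incubation times will tell you which applies. Brief washes are short on either scale, and losing a constant fraction of bound tracer would not move the midpoint.

Your IC50 should therefore be close to Kd, about 10% above it: Kd = IC50 − tracer, or roughly 0.9 × IC50. Use the total peptide concentration of the tracer, including any unlabelled carrier. Report the result as the functional Kd on intact U87MG cells at 4 °C with manganese, since it includes any contribution from the two RGD arms and the lipid tail.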